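A hasty reader might decide that location never matters for the messenger cAMP. In mutant brain organoids, prolonged activation of a cAMP-making enzyme corrects cell fate whether it sits in cilia or cytosol. But sustained production possibly floods both compartments. The general warning is that an oversupplied system may conceal a real distinction.

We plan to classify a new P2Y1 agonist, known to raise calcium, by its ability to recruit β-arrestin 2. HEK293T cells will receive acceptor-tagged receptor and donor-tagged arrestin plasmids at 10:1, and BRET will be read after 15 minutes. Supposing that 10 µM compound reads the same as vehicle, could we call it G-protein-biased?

This claim also rests on two conditions looking alike under heavy supply, which can push both to the same ceiling.

| Organoids | BRET assay |
|---|---|
| Sustained cAMP production | Abundant receptor |
| Cytosolic control is active | Vehicle wells already recruit arrestin |
| Location seems irrelevant | Compound seems inactive |

The mechanisms differ, and this one is established. P2Y1 is constitutively active, so excess receptor engages arrestin beforehand and can hide even ADP's effect. A flat result could not establish bias.

First find an expression level at which recruitment is visible. With arrestin DNA fixed at 100 ng per well of a six-well plate, dilute receptor DNA from 1,000 to 1 ng, balancing with empty vector. Test vehicle, 10 µM ADP and 10 µM of the inverse agonist MRS2500. As receptor falls, the MRS2500 decrease fades and the ADP increase emerges. Retest the compound beside ADP where that increase is largest and reproducible.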